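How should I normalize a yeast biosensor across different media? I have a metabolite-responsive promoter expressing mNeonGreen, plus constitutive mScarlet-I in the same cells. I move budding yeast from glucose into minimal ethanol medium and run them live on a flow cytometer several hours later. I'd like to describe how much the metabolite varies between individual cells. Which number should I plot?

Most people would plot green divided by red, perhaps scaled to a control's median. After your shift, that can create a false subpopulation. Some cells become strongly acidic, which dims mNeonGreen while mScarlet-I stays bright, despite their similar listed pKa values. Those cells could read around threefold low at unchanged expression. A common scaling factor can't repair only some cells, and swapping colors makes them read high.

Instead, express mScarlet-I from your sensor promoter and recheck its response to a known stimulus. Gate out doublets and budding cells, then plot red height / forward-scatter height. Size is an imperfect but useful stand-in for general expression.

Shift constitutive controls for both proteins too. You want red to correlate with scatter and red/scatter to stay unimodal. Two peaks in constitutive green would warn you that green can split without your metabolite.

To check the cause, pair the red sensor with pHluorin2 in a strain lacking mNeonGreen. Only differences between pH groups that persist in red/scatter merit a metabolic interpretation, and growth differences could still contribute.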